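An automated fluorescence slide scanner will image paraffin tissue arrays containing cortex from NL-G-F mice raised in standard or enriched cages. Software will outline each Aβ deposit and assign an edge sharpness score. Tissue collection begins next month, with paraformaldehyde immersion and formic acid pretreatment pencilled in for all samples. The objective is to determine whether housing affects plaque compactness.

Paraformaldehyde paired with formic acid can blur knock-in mouse plaques, although human plaques tolerate it, and the scanner would score that blur as biology. We will instead fix for one day in Davidson's fluid (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3), which gives solid plaques. Because support for this is qualitative, a few mice per housing group will contribute one hemisphere to each fixative. We will scan their N-terminal Aβ, Aβ38 and Aβ42 stains identically, and will not credit housing with features that shift between fixatives.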